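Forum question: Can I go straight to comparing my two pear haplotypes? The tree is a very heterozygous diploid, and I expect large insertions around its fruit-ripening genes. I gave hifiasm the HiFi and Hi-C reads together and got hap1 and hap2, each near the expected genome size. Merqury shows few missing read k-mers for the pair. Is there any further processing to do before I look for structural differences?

Best answer: Phased assemblies come either from resolving paths in an assembly graph or from cutting up and reassigning finished contigs. FALCON-Phase takes the second route, and by default it trims haplotigs to their aligned spans, which can lose a great deal when homologues differ structurally. You ran hifiasm with Hi-C, which phases within the graph, so that trimming never happened and there is no placement script to change. Go ahead and align hap1 to hap2 and call variants. As usual, confirm interesting gene absences with read depth and reads spanning the breakpoints.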